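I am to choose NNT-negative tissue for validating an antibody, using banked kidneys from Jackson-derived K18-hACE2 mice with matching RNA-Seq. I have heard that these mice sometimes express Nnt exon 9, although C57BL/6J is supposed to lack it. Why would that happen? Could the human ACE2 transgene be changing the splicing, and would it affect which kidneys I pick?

Splicing can't restore an exon that is missing from the DNA. These mice can carry an intact Nnt allele, and entire cohorts can express exon 9. The allele probably came from the C57BL/6J × SJL/J founders and survived limited backcrossing, though that history is unproven. Either way, choosing by strain name could make me reject a good antibody for detecting real NNT.

I'll pull exons 2 and 9 from a full-length transcript and search each kidney's reads for exact 31-base matches, scoring each matching pair once. Good support for both marks a carrier. I want animals with lots of the retained exon 2 and no exon 9.

For each candidate, I'll multiply its exon 2 count by the exon 9 to exon 2 ratio of similarly prepared carriers, then halve that for heterozygosity. I'll believe the zero only if this lands well above five. Doubtful zeros and any exon 9 hits go to a two-allele DNA PCR with known controls.

Deletion homozygotes become my negatives. If there are none, I'll request verified C57BL/6J kidneys.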